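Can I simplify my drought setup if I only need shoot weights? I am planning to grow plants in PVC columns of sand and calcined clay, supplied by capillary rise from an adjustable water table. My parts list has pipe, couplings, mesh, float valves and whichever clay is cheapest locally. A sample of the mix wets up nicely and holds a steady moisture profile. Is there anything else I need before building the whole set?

Add polyethylene tubing to your order, and allow time to test the clay with living plants.

Sleeve every rooting pipe, borders included, even though you will weigh only shoots. Keep the bottom open so the mix touches the mesh, and tap as you fill. Without a liner, soybean in this arrangement can end up small with shallow roots. That can affect the controls against which you judge drought, and undersized borders also shade their neighbors less.

This caution rests on a single soybean system, and the cause is unknown. Your species may respond differently. You can find out by growing several columns each way and comparing shoot mass and rooting depth, but use sleeves until you know.

As for the cheap clay, your sample shows only that it moves water. Some products do that well yet leave plants with necrotic spots or kill them early. Raise your species to maturity in lined columns of the intended mix, and buy in bulk only if it stays healthy.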